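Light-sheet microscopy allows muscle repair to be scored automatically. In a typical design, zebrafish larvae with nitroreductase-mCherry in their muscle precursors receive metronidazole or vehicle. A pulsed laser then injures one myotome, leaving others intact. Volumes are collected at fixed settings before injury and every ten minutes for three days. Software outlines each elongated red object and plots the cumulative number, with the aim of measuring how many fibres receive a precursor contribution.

A cumulative count retains every fibre that was ever red, including those that never fused with anything. Following ablation, wounded fibres can become red for a short time, apparently by admitting mCherry spilled from dying precursors. They have the same shape as repaired fibres, so the software must classify tracks through time.

1. Flag tracks that are red in the pre-injury volume as previously labelled.
2. Flag tracks that brighten within hours and later dim, and occur only at lesions in ablated animals, as probable uptake.
3. Accept as candidate repair only tracks with lasting label beginning around one to two days. Calibrate this interval on vehicle larvae with similar lesions.
4. Review ambiguous tracks for a mononucleate cell merging with the fibre as fluorescence spreads along it.

Plot the accepted tracks and tabulate both flagged classes separately. A background threshold derived from vehicle larvae or intact myotomes is no substitute, since each lacks one of the two conditions that produce the signal. Uptake remains an inference from timing and circumstances, so confirm the pattern in your own laser lesions.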